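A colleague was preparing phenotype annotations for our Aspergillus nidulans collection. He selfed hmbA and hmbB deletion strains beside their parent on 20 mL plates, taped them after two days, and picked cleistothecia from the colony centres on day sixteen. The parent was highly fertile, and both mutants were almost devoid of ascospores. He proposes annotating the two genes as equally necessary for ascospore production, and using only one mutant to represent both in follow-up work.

These plates cannot support that decision. An hmbB deletion strain produces tiny, almost sporeless cleistothecia under tape, and also on unsealed agar of ordinary depth. On deep agar without a seal, a minority grow to normal size and can hold hundreds of times more spores. It seems to need a middling degree of oxygen restriction. The fertile parent is no reassurance, because wild type fruits with or without tape.

I recommend repeating the work in this order.

1. Fill 9 cm dishes with 40–45 mL of complete medium, adding a minimal medium series if practical. Use strains with matching veA backgrounds, and give every colony an open margin.
2. Keep the lids free of tape and Parafilm. Incubate in total darkness at 37 °C, in nothing airtight.
3. Run taped and ordinary unsealed dishes in parallel. Expect the hmbA mutant to need sealing for normally distributed cleistothecia, and to stay nearly barren even then.
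4. Reserve different dishes for two, four and six weeks, checking that they do not dry out. Day sixteen is early, since hmbB mutant spores become plentiful only at four to six weeks.
5. Look along the margin, where the large hmbB bodies develop. Score large and miniature classes separately and note how common each is.
6. Measure at least ten cleaned bodies and crush each separately. Count microscopically so that reddish granules are not taken for spores.
7. Plate at least 100,000 mutant spores, pooled if necessary, and compute viability as 100 × colonies / spores plated. It declines to practically zero by week six, making week four the best compromise.

The parent should reach roughly 180–300 µm, with 100,000 to a million spores and about 30% viability. Each annotation should carry volume, closure, age and sampling position. The oxygen explanation is unconfirmed and the supporting evidence is modest, so he should rely on his parallel dishes. Until then, both mutants should stay in the project.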